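Dear colleague,

You might decide that silenced yeast chromatin barely obstructs T7 polymerase if you examined only continuously induced cultures. Two hours after induction, however, the block is strong. It leaks later, possibly as the enzyme exploits occasional openings. An observation made after a long wait need not describe what went before.

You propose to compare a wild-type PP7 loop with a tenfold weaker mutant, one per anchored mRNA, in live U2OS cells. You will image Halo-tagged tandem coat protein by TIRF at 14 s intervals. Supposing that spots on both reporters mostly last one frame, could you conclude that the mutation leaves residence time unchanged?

Your comparison also includes a wait, during which two different processes could both finish and so look alike. Each dark interval is your prolonged induction, though the mechanisms differ. You would understate the mutation's effect and perhaps dismiss it.

Even on the wild-type loop, with its nanomolar affinity, the protein stays only about 3.6 s, and later spots are usually new arrivals. Single-frame spots are just what you should expect. Please use about 1 nM ligand and 100 ms exposures, starting at 0.3 s intervals and going faster if the mutant requires it. Bridge as few gaps as possible, and vary laser power to exclude bleaching. The mutant's visits should then prove shorter.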